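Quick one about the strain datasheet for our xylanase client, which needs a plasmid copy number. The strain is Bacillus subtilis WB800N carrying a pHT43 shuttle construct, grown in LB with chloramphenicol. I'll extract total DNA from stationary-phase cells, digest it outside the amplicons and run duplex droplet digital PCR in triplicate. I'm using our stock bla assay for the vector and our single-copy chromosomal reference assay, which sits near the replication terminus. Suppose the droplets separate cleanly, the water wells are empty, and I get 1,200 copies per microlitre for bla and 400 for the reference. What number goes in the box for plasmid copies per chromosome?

Starting with your culture, chloramphenicol should keep plasmid-free cells scarce, and the result will be a population average anyway. Stationary phase and a reference near the terminus largely remove the distortion from ongoing chromosome replication. Total DNA extraction avoids the deliberate size selection of a plasmid prep, so I see no particular reason to expect a large recovery bias.

Digestion then separates any plasmid multimers into individually countable units, provided the enzyme cuts the vector. Your concentrations correspond to roughly one and one-third of a copy per droplet, comfortably within Poisson correction. Clean clusters and empty water wells argue against threshold trouble and reagent contamination. The measurement therefore supports three bla copies per chromosome.

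The remaining step is assigning all three to the plasmid. A droplet cannot tell which molecule its bla fragment came from. Native Bacillus beta-lactamase genes are too different to trouble an assay for the E. coli vector marker, but WB800N has been through repeated rounds of engineering to remove eight proteases and alter resistance markers. Such constructions commonly use bla-bearing E. coli vectors, and backbone can remain in the chromosome without appearing in the short genotype.

I cannot establish from your information that it did here, but none of your controls would reveal it. At this low ratio it matters: one chromosomal bla would contribute 400 of your 1,200 copies per microlitre, leaving two plasmids per chromosome and making three a 50% overstatement.

Hold the box until you have run the same duplex on plasmid-free WB800N, then enter 3.0 minus that host's bla-to-reference ratio. Chromosomal bla is an unproven risk, but plausible enough that I would not certify three without this subtraction.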